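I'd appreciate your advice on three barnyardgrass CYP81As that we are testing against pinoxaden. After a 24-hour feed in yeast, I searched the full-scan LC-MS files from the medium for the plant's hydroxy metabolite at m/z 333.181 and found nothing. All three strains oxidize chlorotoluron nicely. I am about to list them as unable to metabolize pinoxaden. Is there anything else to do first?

Search those files for m/z 347.160, the carboxylic acid, which is the likelier product after a day. The alcohol can oxidize onward until none is detectable, and yeast reductases cannot rescue it because the final step is effectively irreversible. Expect a small peak, require it to exceed empty-vector background, and confirm it by fragmentation. Evidence across conditions is thin, so also sample earlier for the alcohol.

If the acid is absent too, try microsomes before declaring inactivity. Either assay can miss what the other detects, and chlorotoluron turnover does not exclude that.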